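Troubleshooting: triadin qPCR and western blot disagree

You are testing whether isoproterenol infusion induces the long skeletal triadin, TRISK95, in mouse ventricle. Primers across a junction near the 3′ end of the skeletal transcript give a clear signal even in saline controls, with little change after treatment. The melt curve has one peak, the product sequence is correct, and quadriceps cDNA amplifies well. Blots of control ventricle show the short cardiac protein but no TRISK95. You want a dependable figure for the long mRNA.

**Likely cause**

In mouse heart, the promoter of the antisense lncRNA Trdn-as, inside Trdn, also fires in the sense direction. The resulting non-coding RNA joins an unannotated first exon to the skeletal-type 3′ exons. Your primers make an identical product from this RNA and from TRISK95 mRNA. Sequencing, melting and strand-specific reverse transcription cannot distinguish them, and a muscle control with a silent internal promoter will look perfect.

The extra RNA could supply most of your saline signal and mask an induction, although its share has not been measured.

**Remedy**

The essential change is to move the forward primer upstream of the Trdn-as promoter, in the direction of Trdn transcription.

1. Mark that promoter and the cardiac terminal exon in a genome browser, helped by heart H3K4me3 or accessibility tracks. Rely on these positions, since exon numbering varies.
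2. In stranded heart RNA-seq, find where sense reads resume and splice into Trdn. Regard every subsequent exon as ambiguous, and do likewise if you lack reads.
3. Amplify from the last sequence common to both isoforms, around exon 8, into the first skeletal-specific exons, around 9–10. Avoid the cardiac-specific end. Primers in host exons flanking the promoter are another option.
4. Make sure the product depends on splicing, since Trdn-as itself runs as far as exon 8.

**Confirming the fix**

Run the old and new pairs on ventricle and quadriceps. For each pair, calculate Q = E^(quadriceps Cq − ventricle Cq), where E is its amplification factor per cycle. A much larger Q from the old pair points to an internal start. Verify that by 5′ RACE or PCR from the new first exon.

Take the treatment effect from the new pair. It can also detect TRISK51, so check protein size in treated hearts, or use long-range PCR or long reads, before naming TRISK95.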